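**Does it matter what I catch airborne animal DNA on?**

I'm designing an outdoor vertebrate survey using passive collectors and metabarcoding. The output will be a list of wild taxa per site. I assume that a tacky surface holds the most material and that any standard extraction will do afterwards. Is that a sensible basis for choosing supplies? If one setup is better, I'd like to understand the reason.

**Best answer**

Tackiness is a poor guide. Plain cotton gauze extracted with DNeasy Blood & Tissue gives around twice the taxa you get from smaller, differently mounted paraffin gauze with Zymo Quick-DNA, the kit that suits paraffin best. Put both through Zymo and they come out nearly level.

So expose dry 7.5 × 7.5 cm cotton on steel rings for two days, ideally thirteen or more per site. Extract them whole with Blood & Tissue, then run Mamm02 with human blocker and V12S-U separately.

The reason for the gap is unsettled. Paraffin might hamper extraction or PCR, or cotton's extra area and different mount might catch more. To test interference, dry equal amounts of non-local vertebrate cells onto equal-sized unexposed gauzes in triplicate, including blanks and a gauze-free spike. Extract with Blood & Tissue and run spike-specific qPCR neat and diluted tenfold. A paraffin deficit beyond replicate scatter indicates interference, but says nothing about capture.

Neither explanation changes the starting choice. The pattern comes from two-day winter exposures in an urban Queensland wetland, so include a side-by-side pilot elsewhere, and begin with cotton and Blood & Tissue.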